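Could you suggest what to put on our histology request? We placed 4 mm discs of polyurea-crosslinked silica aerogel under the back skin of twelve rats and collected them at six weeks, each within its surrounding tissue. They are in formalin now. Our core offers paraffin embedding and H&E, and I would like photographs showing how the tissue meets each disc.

Write "mount on egg albumin-coated glass slides" on the request. Your discs should survive embedding and cutting at 5 µm, but this aerogel readily comes off Superfrost, silane and poly-L-lysine slides early in staining. With the core's usual stock, you would probably be photographing tissue around a disc-shaped hole. Albumin can keep the disc attached through H&E and coverslipping. Support for it is thin, so have the core run one section first, confirming that the disc is there both before dewaxing and under the finished coverslip.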